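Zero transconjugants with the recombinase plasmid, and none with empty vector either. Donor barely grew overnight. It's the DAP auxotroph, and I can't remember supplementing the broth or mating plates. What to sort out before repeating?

Sort out the DAP first. Without it the donor can't build its cell wall and lyses, which would explain both the poor overnight and the failure with empty vector. This run tells you nothing about the recombinase plasmid yet.

1. Restreak both donors from the freezer on LB with the plasmid antibiotic and 0.3 mM DAP (about 57 µg/mL). Don't rescue the weak overnight. If the DAP stock is doubtful, make a fresh one, filter sterilise it, and add it to agar cooled to about 55 °C.
2. Set up the overnights with DAP, alongside a tube without it. Growth only with DAP confirms the requirement and that your stock works. If neither grows, check the antibiotic and its concentration, then try DAP without antibiotic. Growth there suggests plasmid loss or the wrong selection.
3. Subculture the donors with DAP to an OD600 of about 0.4 to 0.6, and have the recipient actively growing too. Wash the donors gently twice to remove antibiotic.
4. Mix about 1 mL of each partner, pellet, resuspend in 50 to 100 µL and spot on antibiotic-free agar containing DAP. This is the easy place to forget it. Mate overnight at 37 °C, or the recipient's preferred temperature. For Bacteroides, aerobic mating is usual, followed by anaerobic selection, but more oxygen-sensitive recipients need anaerobic mating.
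5. Scrape up, wash and plate on selective medium without DAP, which removes the donor. Plate neat, 1:10 and the concentrated remainder, with donor-only and recipient-only controls. Mark the DAP plates clearly so the sets can't get swapped.

Run the empty vector again. If it still gives nothing with a healthy donor, check that the recipient survives the mating and that the marker works in it, then try donor to recipient ratios of 1:10 and 10:1. If only the recombinase plasmid fails, sequence it and consider toxicity, which a tightly controlled inducible promoter should help.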